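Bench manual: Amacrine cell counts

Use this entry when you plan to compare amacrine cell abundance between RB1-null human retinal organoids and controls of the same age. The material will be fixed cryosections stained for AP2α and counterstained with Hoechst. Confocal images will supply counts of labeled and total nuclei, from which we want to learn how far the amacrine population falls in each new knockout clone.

Ordinary staining is the right approach for this job. A cone co-stain is needed in these mutants when ganglion or horizontal cells are counted by SNCG or PROX1, because dividing cone precursors express those proteins. This count uses AP2α, which detects the amacrine decrease without that addition.

1. Fix all genotypes at one age, because amacrine numbers change as organoids mature.
2. Take sections at regular intervals through each organoid, so that one unusual region cannot dominate.
3. Stain mutants and controls together and hold the imaging settings constant, so that a single threshold applies to both.
4. Hide the sample names and count AP2α+ and total nuclei. Blinding keeps your expectations out of borderline calls.
5. Record the AP2α+ percentage and use the sampling interval to estimate numbers per organoid, since growth of other cells can lower a percentage.
6. Treat each organoid as one observation, because its sections are not independent, and report each clone's AP2α difference from control as its change in amacrine cells.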